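Electron microscopists naturally assume that if the nuclease inhibitor mirin restores reversed DNA replication forks, those forks were being degraded. However, mirin also suppresses gaps left by a competing pathway, and may steer more forks into reversal. A drug's effect can thus overstate the process it was chosen to block.

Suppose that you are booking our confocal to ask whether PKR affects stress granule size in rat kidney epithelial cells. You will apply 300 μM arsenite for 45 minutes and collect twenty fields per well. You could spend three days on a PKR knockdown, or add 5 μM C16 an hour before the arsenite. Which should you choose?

As with mirin and fork counts, the inhibitor has another way to influence what you image, and would make its target look too important. Although arsenite works chiefly through HRI, this C16 treatment removes most or all granules with no fall in eIF2α phosphorylation. It also relocates HuR and TIA-1 from nucleus to cytoplasm, as does actinomycin D. Relocation tracks granule loss, but hasn't been proved to cause it.

We recommend the knockdown, verified by blot and compared with a non-targeting control. Measure granules with endogenous YB-1. If you bring any drug-treated samples, include HuR-stained wells for vehicle and drug, each with and without arsenite. We will divide nuclear by cytoplasmic mean intensity for each cell, and flag any treatment that lowers the ratio.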